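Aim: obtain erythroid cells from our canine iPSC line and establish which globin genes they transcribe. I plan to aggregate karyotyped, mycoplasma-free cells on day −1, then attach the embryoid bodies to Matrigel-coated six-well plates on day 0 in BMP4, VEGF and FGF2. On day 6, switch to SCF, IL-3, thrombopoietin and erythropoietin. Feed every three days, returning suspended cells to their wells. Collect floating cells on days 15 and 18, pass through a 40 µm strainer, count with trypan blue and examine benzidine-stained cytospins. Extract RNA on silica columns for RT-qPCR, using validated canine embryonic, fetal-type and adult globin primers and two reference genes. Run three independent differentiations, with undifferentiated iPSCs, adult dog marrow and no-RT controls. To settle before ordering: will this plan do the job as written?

Whether enough erythroid cells emerge depends first on how canine cells respond to these factors. BMP4, VEGF and FGF2 should support mesoderm and blood-forming endothelium, after which the second cocktail supports progenitor expansion and erythroid maturation. These pathways are well conserved, although yield will depend on the line. Returning suspended cells at feeding avoids discarding your product, and two harvests allow some latitude in timing.

The floating population will probably include myeloid cells and megakaryocytes, and benzidine can react with myeloid peroxidase as well as haemoglobin. That could inflate a percentage based on colour alone. However, cytospins also show morphology, and globin transcripts provide separate evidence of erythroid identity. Contaminating lineages would mainly dilute that signal.

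The comparison with marrow deserves more thought, because it differs from your cultures in erythroid content and maturity as well as developmental stage. Reference genes will not cancel those differences, so a fold change against marrow would not measure expression per erythroid cell. Your aim, though, is to establish which genes are transcribed, and marrow is a suitable positive control for adult globin. It may be negative for embryonic transcripts, but that would be expected and would not undermine primers that are already validated.

Dogs lack a distinct fetal haemoglobin of the human kind, so a fetal-type signal identifies a transcript without establishing a human-style switch. That limits developmental interpretation but leaves your question answerable. Cross-amplification between similar globin genes is addressed by primer validation, genomic DNA by the no-RT controls, and background transcription by the undifferentiated cells. Silica purification should remove enough haem to prevent appreciable inhibition.

I would order and proceed as written. I am fairly confident that the plan will identify the globin genes transcribed by the cells you obtain, and somewhat less sure of the yield. A predominance of embryonic globin in nucleated cells would be a plausible result and would still meet your aim.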